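A Theileria drug screen is meant to find compounds that attack a parasite living inside white blood cells. Host growth is a handy proxy, because the parasite drives it. However, a compound can cut parasite numbers while growth continues for days, possibly because the survivors are enough.

Nuclease tagging is meant to find where a protein binds DNA, by cutting nearby. With too short a linker, cutting can vanish, probably because the enzyme falls short of the DNA. Both methods report a consequence that need not follow from the event being sought.

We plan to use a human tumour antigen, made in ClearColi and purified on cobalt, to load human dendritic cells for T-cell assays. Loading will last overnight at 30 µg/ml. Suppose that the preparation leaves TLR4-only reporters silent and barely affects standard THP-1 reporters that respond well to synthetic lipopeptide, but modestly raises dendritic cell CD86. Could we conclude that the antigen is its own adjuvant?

That conclusion would treat two missing responses as proof of purity.

| Event sought | Further requirement | What is missed |
|---|---|---|
| Parasite loss | Host growth slows | Host-sparing drugs |
| DNA binding | Nuclease cuts | Bound but non-cutting fusions |
| Stimulation by contaminants | They trigger the chosen reporters | Those needing other receptors or helpers |

Contamination would be underestimated, so the claim is unsafe. ClearColi protein can carry stimulants, likely lipoproteins, that bypass TLR4. Even lipopeptide-sensitive reporters can respond weakly, probably because ample CD14 is needed to amplify the signal.

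Here the missed activity is unwanted, so better detection must be paired with cleanup. Retain polymyxin B treatment, which can greatly lower it, though the evidence is limited. Begin with 200 µl of resin per milligram, mixed for 8 hours at room temperature. Test equal doses from before and after treatment on THP-1 reporters with added TLR4, MD2 and CD14, seeking buffer-level signal at 30 µg/ml. Claim adjuvant activity only if the CD86 rise survives cleanup and recurs with mammalian-expressed antigen.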